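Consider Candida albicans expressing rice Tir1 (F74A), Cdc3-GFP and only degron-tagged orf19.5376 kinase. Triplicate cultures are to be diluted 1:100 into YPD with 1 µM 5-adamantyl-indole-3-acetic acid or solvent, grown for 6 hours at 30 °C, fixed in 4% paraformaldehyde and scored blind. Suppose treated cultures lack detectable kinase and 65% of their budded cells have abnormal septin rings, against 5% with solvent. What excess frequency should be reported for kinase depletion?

Let's put the two cultures side by side. They share the strain, Tir1, degron tag, Cdc3-GFP, solvent and fixation. Any defect caused by the tags or by leaky degradation is already represented in the 5% background. What remains different is the auxin analogue and the depletion it triggers.

Could the analogue disturb septins by itself? That effect would not cancel, because only one culture receives it. However, the F74A receptor is designed to respond to very low doses of this bulky ligand, and 1 µM is far below the concentrations, typically hundreds of micromolar, at which ordinary auxin affects yeast growth. To explain our result, it would have to disrupt rings in more than half of the budded cells. That is implausible, although treating a Tir1 strain with untagged kinase would check it directly.

Does the fixation error really cancel? Paraformaldehyde can dim GFP and alter fine structure, but the solvent cultures show that 95% of budded cells come through with normal rings. We would need severe damage confined to depleted cells, and we have no particular reason to expect that.

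Then we look at the denominator. If depleted cells stall at division or fail to separate, they accumulate among the budded cells. This means our percentage describes the population at six hours and should not be read as the probability of failure per division. It is still a real consequence of depletion, and it is the frequency we set out to measure.

We should therefore report 65% minus 5%, an excess of 60 percentage points of budded cells with abnormal septin rings after six hours of kinase depletion, giving both underlying frequencies alongside it. This supports a requirement for the kinase in normal septin organisation, whether direct or indirect.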